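If you surveyed reptile blood, you'd assume that primers made for Hepatozoon would find Hepatozoon. But let a related parasite share the host, and one widely used pair copies that relative preferentially. Mixed infections then get recorded as single ones. So being able to amplify a target doesn't mean representing it fairly.

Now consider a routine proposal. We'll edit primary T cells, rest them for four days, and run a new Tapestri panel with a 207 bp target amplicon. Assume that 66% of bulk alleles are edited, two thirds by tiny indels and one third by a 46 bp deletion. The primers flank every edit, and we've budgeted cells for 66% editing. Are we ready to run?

Notice that the budget needs a mixture to keep its proportions while being copied. When some members come through less efficiently, they lose ground in the final count, however abundant they were. Think of each cell as a host and its two alleles as the parasites. The long deletion can be the overlooked partner, so an edited cell may pass as unedited, and we'd collect too few usable cells.

You couldn't deduce that direction from reptiles, and you might even expect shorter products to win. But on the limited evidence available, short droplet amplicons can undercount deletions above about 40 bp, flanking primers notwithstanding. Poor recovery of the shortened product, here 161 bp, is the suggested reason.

So rebudget for 44%, the small indels alone. Run bulk and single-cell pilots on one population, and return to 66% only if the 46 bp deletion holds its share.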